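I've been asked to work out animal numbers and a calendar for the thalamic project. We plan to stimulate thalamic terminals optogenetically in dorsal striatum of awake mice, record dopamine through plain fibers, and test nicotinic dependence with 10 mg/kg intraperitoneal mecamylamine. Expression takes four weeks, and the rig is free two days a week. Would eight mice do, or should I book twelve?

Before counting mice, I should ask whether the readout can move. We'd be judging a possibly incomplete block by one very forceful stimulus, and a response with capacity to spare can conceal a large loss. Immunologists meet this when a drug lowers a cell's antigen-display molecules, yet T cells respond normally to added peptide, probably because the peptide is so plentiful.

Our synchronous volley could be that peptide, and our unblocked receptors the remaining display molecules. Twelve mice might just put tighter error bars around a false "nicotinic-independent".

With frontal terminals, this very dose can leave light-evoked dopamine untouched, although it strongly cuts the response to a visual stimulus. Infusion at the recording site removes about 60% of the same light-evoked signal. Whether strong drive explains the gap is untested, and for thalamus I have only a suspicion. Still, I can't rely on weaker light to rescue a cohort with the wrong implants.

So I'll schedule surgery with optofluid cannulas. Each mouse gets two counterbalanced days, one with saline and one with 2 µg/µL mecamylamine. A session needs 7.5 minutes of baseline, ten minutes of infusion at 0.06 µL/min, and a repeat recording. I'll pilot that and set the numbers from the spread of within-mouse differences.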